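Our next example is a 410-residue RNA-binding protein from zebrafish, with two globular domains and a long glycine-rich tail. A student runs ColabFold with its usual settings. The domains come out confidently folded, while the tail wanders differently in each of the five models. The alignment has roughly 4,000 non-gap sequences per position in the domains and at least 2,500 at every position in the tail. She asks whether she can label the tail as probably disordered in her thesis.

She should use that label and keep the run she has. Let me explain why the ordinary reading holds.

A coil prediction for a repetitive region becomes suspect when the search has left that region nearly empty. MMseqs2 can do this to low-complexity sequence even while it aligns the domain next door. AlphaFold2 then has little to work with, and a Jackhmmer search may supply enough sequences to bring out a candidate fold.

Now look at her numbers. Every position in the tail has thousands of aligned residues. Those counts exclude gaps, so they cannot come from hits that cover only the globular domains. The search reached the tail, and she has little to gain by repeating it with another program.

She can therefore show the models, plot pLDDT along the chain, and report the depth for each region. She should write "predicted to be disordered", since she has made no measurement, and attach no meaning to the particular path the tail takes in any one picture.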